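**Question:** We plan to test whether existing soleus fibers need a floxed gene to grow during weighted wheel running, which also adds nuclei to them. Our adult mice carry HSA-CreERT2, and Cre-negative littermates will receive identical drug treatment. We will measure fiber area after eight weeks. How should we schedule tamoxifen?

**Best answer:** Tamoxifen's own effects on muscle are the usual worry, but your littermates control for those.

Notice instead that one promoter defines your target while the tissue is changing. A label validated in one setting can pick out different cells in another. The G42 mouse line marks fast-firing neurons in neocortex, for instance, but slower ones in olfactory cortex.

Your added nuclei come from satellite cells, whose differentiating progeny activate the HSA promoter. Disabling them could make fibers seem to need a gene that they don't.

In surgical overload, continued tamoxifen appears to delete in these cells, probably before fusion, so specificity is dependable only during quiescence. Reports differ, and for running this is just a suspicion. Give five daily doses, wait two weeks, then unlock the wheels and dose no more. Check sorted differentiating myogenic cells for recombination early in training, lengthening the wait if you find any caused by tamoxifen. At harvest, measure expression restored by fusion with in situ hybridization.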